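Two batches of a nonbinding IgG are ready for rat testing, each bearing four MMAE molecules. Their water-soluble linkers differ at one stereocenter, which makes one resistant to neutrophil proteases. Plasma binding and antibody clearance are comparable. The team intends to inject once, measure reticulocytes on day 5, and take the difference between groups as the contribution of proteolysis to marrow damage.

A day 5 difference near zero would wrongly be read as excluding proteolysis. Write injury after n doses as H(n) + C(n), where H follows hydrophobicity and C follows cleavage. The resistant batch gives roughly H(n), so the groups differ by C(n). Because C appears cumulative, C(1) can vanish into noise while C(4) is large. Therefore, give 10 mg/kg intravenously on days 1, 8, 15 and 22, and compare reticulocytes and neutrophils before the last dose and on day 29. Evidence for this split is limited, so verify any divergence histologically.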